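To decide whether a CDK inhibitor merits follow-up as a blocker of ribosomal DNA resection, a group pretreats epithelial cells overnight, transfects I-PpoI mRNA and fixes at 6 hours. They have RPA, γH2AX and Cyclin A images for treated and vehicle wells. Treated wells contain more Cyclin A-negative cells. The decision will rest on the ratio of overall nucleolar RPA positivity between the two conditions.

Each well's signal arises from two responses: S/G2 cells resect within about 2 hours, and G1 cells follow from about 4, possibly because ongoing cleavage makes breaks persistent.

Among damaged cells, let w be the S/G2 share, and let a and b be the RPA-positive fractions in S/G2 and G1. Overall positivity is then P = wa + (1 − w)b.

Late on, b can approach a, giving P ≈ a. Even a drug that removes most promptly resecting cells may then look inactive. Early on, b is near zero, giving P ≈ wa. Isolating an effect on prompt resection therefore requires both early fixation and separation by stage.

Sample both conditions at 0, 1, 2, 4 and 6 hours. Confirm comparable early γH2AX, threshold nucleolar RPA against inactive enzyme, and include CtIP depletion as a resection control. Base the decision on a(treated)/a(vehicle) at 1–2 hours, reporting w and late b separately.

Evidence for this window is limited to two human lines, so confirm it in the vehicle curves.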